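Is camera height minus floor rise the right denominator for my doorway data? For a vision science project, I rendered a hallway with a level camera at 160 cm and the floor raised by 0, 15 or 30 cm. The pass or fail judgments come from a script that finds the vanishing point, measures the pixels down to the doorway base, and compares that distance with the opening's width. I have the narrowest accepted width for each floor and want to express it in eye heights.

Go ahead and subtract, dividing your three widths by 160, 145 and 130 cm respectively. That denominator can mislead when people judge a displayed scene, because their perceived eye level may lie far from the vanishing point and climb with a raised floor. You would then measure each person's subjective eye height in every scene and report both ratios. Your judgments, however, come from a script that measures directly from the vanishing point. The eye height it uses is geometric by construction, so the ordinary ratio describes what it does.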